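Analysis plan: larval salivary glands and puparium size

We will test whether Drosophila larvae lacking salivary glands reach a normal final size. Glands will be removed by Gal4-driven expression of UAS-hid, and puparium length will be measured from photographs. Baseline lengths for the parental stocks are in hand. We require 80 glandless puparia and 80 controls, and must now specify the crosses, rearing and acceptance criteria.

The driver will be GawB-derived hsp70-Gal4, used without heat shock, because it is constitutively active in larval salivary glands. AB1, C147, T155 and 34B are excluded despite their gland-specific listings. With hid they leave no surviving larvae, probably through expression in vital tissues.

We will first confirm gland-restricted UAS-nuclear-GFP expression in all three instars. Experimental animals will carry the driver, reporter and UAS-hid, while controls will lack hid. Both groups will develop at 25°C and stay below 30°C during handling, since heat can induce Gal4 throughout the body. Both will receive fresh, moist paste made from roughly equal parts dry yeast and water, as the glands are thought to lubricate food.

A batch will be accepted if glands are undetectable with hid, obvious in controls, and no other nuclei fluoresce. Survival rates are not established, so a pilot will estimate the fraction of hatchlings that pupariate. We will start with at least 80 divided by its lower confidence limit.

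We will report the difference in mean length with its confidence interval, noting that expression in dispensable tissues remains possible.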